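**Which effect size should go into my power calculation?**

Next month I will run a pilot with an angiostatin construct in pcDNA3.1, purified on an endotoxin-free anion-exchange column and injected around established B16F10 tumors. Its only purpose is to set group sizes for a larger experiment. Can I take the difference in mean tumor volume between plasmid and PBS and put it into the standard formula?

**Accepted answer**

Use the difference from identically prepared empty vector. With EndoFree purification alone, pcDNA3.1 itself slows these melanomas, including when endotoxin is below 0.1 EU/ml. Your PBS contrast could therefore overstate what angiostatin contributes.

For 80% power at a two-sided 5% level, you need roughly n = 16 × (SD/difference)² mice per group. If the insert supplied only half the gap you planned around, you would need four times as many animals.

Vector further purified with Triton X-114 has hardly any activity, so process both plasmids before the pilot. Working with endotoxin-free reagents, supplement DNA (0.8 mg/ml in TE) with pH 5.2 sodium acetate to 0.3 M. Then do three cycles of vortexing with 0.03 volumes of TE-equilibrated detergent, icing (15 minutes), warming (37°C, ten minutes), spinning (400 × g, two minutes, room temperature) and taking the top phase. Finish with 0.7 volumes of isopropanol, a 70% ethanol wash and resuspension in TE.

Calculate n from the gap between those two extracted plasmids, and keep that preparation for the main experiment.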